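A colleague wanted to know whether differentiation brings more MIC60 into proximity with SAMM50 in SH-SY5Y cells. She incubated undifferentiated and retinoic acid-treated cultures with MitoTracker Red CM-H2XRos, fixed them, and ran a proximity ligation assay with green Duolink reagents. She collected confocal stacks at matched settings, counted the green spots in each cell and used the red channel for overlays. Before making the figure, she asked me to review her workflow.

Every cell she counted had been loaded with CM-H2XRos, which can lower the number of PLA spots detected. Identical loading does not guarantee an identical loss, since uptake follows membrane potential and differentiation may alter it. The evidence is thin and supplies no correction factor.

Her images can still show location, provided she overlays single optical planes. For the numbers, I advised a repeat with parallel coverslips for each condition. One set, including the negative controls, gets no MitoTracker. The other is loaded live, and both go through fixation and PLA together. She should count only the unstained set, using projections of whole-cell stacks and a common threshold based on the controls, then divide spots by nuclei.

The stained set also provides mitochondrial volume per cell, although immunofluorescence on extra coverslips is preferable if potential differs. If content changes, she should additionally divide mean dye-free counts by mean content.

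To measure any loss herself, she can image both sets identically and calculate 1 − (stained ÷ unstained spots per cell) for each condition.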